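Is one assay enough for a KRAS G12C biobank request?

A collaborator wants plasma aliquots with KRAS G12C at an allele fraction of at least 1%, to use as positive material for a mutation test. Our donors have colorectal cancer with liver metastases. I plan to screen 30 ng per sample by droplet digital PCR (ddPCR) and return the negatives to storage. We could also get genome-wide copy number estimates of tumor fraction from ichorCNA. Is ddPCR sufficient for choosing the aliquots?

Yes, because your collaborator wants that particular mutation, and ddPCR measures it directly.

The extra sequencing matters when you want to know whether plasma contains tumor DNA of any kind. In RAS/BRAF-mutant colorectal cancer with liver spread, some ddPCR-negative samples come out above 5% on ichorCNA, so calling them tumor-free is unsafe. Whether such a score reflects tumor DNA or background, though, an aliquot without enough G12C is no use for this request.

Your input is ample. A nanogram of human DNA contains about 300 copies of the locus, so 30 ng supplies about 9,000. At the requested 1%, you expect about 90 mutant copies, and the chance of sampling none is exp(−90), effectively zero.

Run the plate with your normal mutant, wild-type and no-template controls. Divide the mutant concentration by the sum of the mutant and wild-type concentrations to get the allele fraction. Label the negatives "G12C not detected," put them back in the freezer, and ship the aliquots that reach 1%.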